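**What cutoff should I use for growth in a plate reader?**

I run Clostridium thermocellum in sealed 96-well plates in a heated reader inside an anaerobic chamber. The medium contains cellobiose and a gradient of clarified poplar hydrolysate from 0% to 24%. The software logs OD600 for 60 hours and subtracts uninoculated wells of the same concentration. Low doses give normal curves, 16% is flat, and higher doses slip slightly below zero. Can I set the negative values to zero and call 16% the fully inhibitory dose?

No cutoff can settle that from these curves. C. thermocellum, whether wild type or hydrolysate tolerant, can make poplar hydrolysate paler, which your cell-free wells cannot reproduce. The reader records added turbidity minus lost color. A flat well could therefore contain modest growth, and a negative well need not contain lysing cells.

Repeat the run so that each sample supplies its own background.

1. Prepare replicate wells to harvest just after inoculation and at each later time point. Include uninoculated wells at every dose and hydrolysate-free cultures to verify the inoculum.
2. At each harvest, mix the well, transfer a fixed volume to a reading plate, and measure it against water with automatic medium subtraction turned off. Leave enough culture for the next step.
3. Centrifuge culture from that same well and promptly read an equal volume of clear supernatant at the same dilution. Equal volumes matter because liquid depth sets the path length.
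4. Calculate **cell OD = whole-culture OD − supernatant OD** for every harvested well. This is the essential step, and one shared supernatant will not do, since wells may fade differently.
5. Handle the uninoculated wells identically. A drop on spinning reveals precipitate. Their supernatant reading minus a culture's supernatant reading estimates the bias, which cannot exceed the medium's absorbance against water.
6. Score growth where cell OD rises from time zero by more than replicate noise.
7. Check flat or marginal doses by cell counts or washed-pellet protein. Sugar use and fermentation products support activity, but use changes from time zero because hydrolysate brings its own sugars and acetate.

The size of the fading is not well established, so use those biomass checks to validate the subtraction in your plates too. If you switch to cellulose, use pellet protein or nitrogen, since the solids sediment with the cells.

For now, report growth at 16% and above as unresolved. Even a confirmed negative covers only your 60 hours, because inhibited cultures can lag for a week or more.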